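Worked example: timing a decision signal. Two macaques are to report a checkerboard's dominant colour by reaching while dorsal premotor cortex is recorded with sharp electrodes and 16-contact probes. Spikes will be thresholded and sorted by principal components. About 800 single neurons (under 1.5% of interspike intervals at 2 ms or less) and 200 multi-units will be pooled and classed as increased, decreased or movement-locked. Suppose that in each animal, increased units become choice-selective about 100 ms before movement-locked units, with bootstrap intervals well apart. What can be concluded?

Let's sketch the two selectivity curves, 100 ms apart, and ask what else could separate them.

We start with the multi-units, which blend neurons and might be unevenly shared between classes. A blend can inherit the onset of its earliest member or dilute opposing preferences. But blending early and late cells mostly makes the classes more alike, and four fifths of our units are well-isolated neurons. For a rough scale, suppose multi-units made up 30% of one class and were mistimed by 50 ms, with no error in the other. The mean onset would move only 15 ms. Producing the whole gap would take errors of hundreds of milliseconds, in the same direction in both animals. Repeating the comparison on the 800 single neurons should change little.

Then we ask whether detection delay cancels, since stronger or more numerous units reach significance sooner even with identical onsets. It need not cancel exactly. However, movement-locked activity typically rises steeply, so it would have to stay hidden for an extra 100 ms during that rise. With classes drawn from a thousand units in the same task, a modest shift is much more plausible.

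We can conclude that, in both monkeys, increased units carry choice information about 100 ms before movement-locked units. That fits an earlier role in forming the decision and a later one nearer movement initiation. The ordering describes these response-defined groups, and does not by itself show that they are distinct cell types or that one drives the other.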